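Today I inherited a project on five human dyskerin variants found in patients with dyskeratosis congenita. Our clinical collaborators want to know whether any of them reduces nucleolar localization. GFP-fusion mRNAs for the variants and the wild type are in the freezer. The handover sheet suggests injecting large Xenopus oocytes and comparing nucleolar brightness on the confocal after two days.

I can only detect a loss if the wild type accumulates first. In oocytes it would have to join finished nucleoli, and tagged dyskerin does not detectably manage that, probably because established copies rarely give up their sites. Every variant could look defective. Dyskerin does accumulate in embryos, so I will inject fertilized eggs and image after gastrulation, with Gar1 as a control. The evidence is slim, so I will confirm that our human wild-type fusion is clearly brighter in nucleoli than in nucleoplasm before thawing any variants.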